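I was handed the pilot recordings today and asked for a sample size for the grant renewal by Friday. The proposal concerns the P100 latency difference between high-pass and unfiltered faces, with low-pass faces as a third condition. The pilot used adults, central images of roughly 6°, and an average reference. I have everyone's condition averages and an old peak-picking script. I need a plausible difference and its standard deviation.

The tempting move is to run the script on its occipital defaults and feed the output into a power calculator. But with these stimuli, O1, Oz and O2 can all go negative for high-pass faces. My "latencies" could be window boundaries or rebounds, corrupting both the mean and the spread.

I'll plan on PO7 and PO8 across the board. Since other groups' findings vary, I need to see our own polarity: five electrodes, three separate grand averages, and maps at about 100 ms. A merged trace could falsely reassure me. I'll retain sites with three positive peaks, without considering which gives better power.

I mustn't build in a direction, because there's no consensus on high-pass timing or amplitude. A late peak could sit near 140 ms, so my common 60 to 140 ms window may need lengthening. I'll extract the highest local maximum for each person, condition and side, mark missing ones, and verify that each comes ahead of the P7/P8 N170.

Then I can compute paired differences and calculate sample sizes over a range of values, since pilot estimates are imprecise.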